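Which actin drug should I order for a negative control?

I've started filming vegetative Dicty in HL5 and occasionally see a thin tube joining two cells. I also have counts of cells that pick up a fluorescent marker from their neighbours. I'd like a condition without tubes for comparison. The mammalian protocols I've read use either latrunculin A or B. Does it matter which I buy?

Best answer: Order cytochalasin D and use it at 50 µM. Dicty makes tubes in 5 µM latrunculin A, and 10 µM B boosts them around 25-fold, so subtracting that control could hide real transfer. Microtubules possibly hold them up despite the disrupted actin.

B is still handy for checking your setup, which is wise because the evidence here is thin. Image live, DMSO-matched dishes containing neither drug, each drug, and both. You want abundant connections with B alone and none in either cytochalasin dish. Cytochalasin can also block engulfment, so film your marker actually crossing tubes.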